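At first glance I would count every rise in acceptor fluorescence in a zero-mode waveguide as binding. In these tiny metal wells, a dye-tagged protein lights up on reaching its anchored target. But protein stuck to the well glows too, so occupancy reads high.

Something similar troubles people who stain sluggish marine microbes for protein synthesis. Embedding the cells in agarose beforehand raises the background and hides faint ones, possibly because the gel holds dye. Both cases point to a support collecting molecules unnoticed.

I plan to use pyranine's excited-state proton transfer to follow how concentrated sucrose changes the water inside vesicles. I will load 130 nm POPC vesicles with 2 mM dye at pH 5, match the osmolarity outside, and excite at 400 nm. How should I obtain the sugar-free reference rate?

My probe also lives beside an enormous wall, where feeble contacts can add up. The inner leaflet is my well surface or agarose, with over 100 mM lipid facing the dye. Here, though, a rate changes: trapped pyranine gives about 5 ns⁻¹ against 9 in bulk, probably through membrane association. With the bulk value as reference, I would blame sucrose for that slowdown.

I will therefore measure sugar-free loaded vesicles, gel-filtered just beforehand because outside dye hides the effect. I will record at 440–470 nm and fit the initial decay with the instrument response, floating the rate from 5 ns⁻¹. This won't report surface proton transfer, for which I would need a lipid-tethered probe.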